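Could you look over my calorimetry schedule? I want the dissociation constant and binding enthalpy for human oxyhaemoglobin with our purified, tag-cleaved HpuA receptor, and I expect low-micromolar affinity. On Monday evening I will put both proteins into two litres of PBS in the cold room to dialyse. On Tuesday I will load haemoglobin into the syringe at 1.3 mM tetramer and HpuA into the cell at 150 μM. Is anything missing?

Add 1 mM β-mercaptoethanol to Monday's PBS, with both proteins in it. At these concentrations, human oxyhaemoglobin and one version of HpuA can stop interacting after overnight dialysis without reductant, even at 4 °C. Your schedule could therefore give a flat trace for a pair that really binds. Nobody knows which protein fails, so protect both. The additive is recommended from bench experience, without a documented parallel comparison.

Keep your concentrations and titrate at 25 °C. Then make identical haemoglobin injections into saved dialysate and subtract those heats before fitting, since tetramers dissociate on dilution and give their own signal.

If your construct has essential disulphides that reductant could break, gel-filter both proteins into plain PBS on Tuesday instead. Promptly inject 600–800 μM HpuA, solubility permitting, into 20–40 μM haemoglobin, and subtract an HpuA-into-buffer blank.

Should a batch dialysed in plain PBS give no binding heat, replacing only the haemoglobin could leave you with damaged receptor. Start again with fresh samples of both, using one of these two routes.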